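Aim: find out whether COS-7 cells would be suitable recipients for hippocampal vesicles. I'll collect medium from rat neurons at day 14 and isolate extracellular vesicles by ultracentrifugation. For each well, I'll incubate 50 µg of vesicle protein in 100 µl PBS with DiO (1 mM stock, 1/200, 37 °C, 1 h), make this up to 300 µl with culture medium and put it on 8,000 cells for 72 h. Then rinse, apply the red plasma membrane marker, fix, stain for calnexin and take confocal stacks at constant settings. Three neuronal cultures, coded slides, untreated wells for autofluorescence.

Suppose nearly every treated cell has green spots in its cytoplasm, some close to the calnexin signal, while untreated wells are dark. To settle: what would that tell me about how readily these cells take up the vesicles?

I'm asking what the treated wells receive that the untreated wells don't. They get vesicles, but they also get all the DiO, because nothing removes unbound dye. It is 5 µM during labelling and about 1.7 µM on the cells for three days. Untreated wells account for autofluorescence but cannot cancel that.

Could the vesicles soak it all up? They will bind some, but DiO readily aggregates in PBS and associates with co-pelleted protein and lipoproteins. Only a fraction would need to reach the cells to matter, since this is close to an ordinary cell-staining concentration. Endocytosed aggregates and internalised stained membrane both give cytoplasmic spots. Proximity to calnexin adds little, because the ER runs throughout the cytoplasm.

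So the result would tell me almost nothing about how readily COS-7 cells take up vesicles, as I'd expect green spots even without them. I'd separate labelled vesicles from dye on a density gradient, since pelleting again can bring aggregates along. I'd process dye in PBS and labelled unconditioned-medium pellet identically, and image after a few hours. Signal well above those controls, ideally confirmed with a tagged vesicle protein expressed by the neurons, would support uptake.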